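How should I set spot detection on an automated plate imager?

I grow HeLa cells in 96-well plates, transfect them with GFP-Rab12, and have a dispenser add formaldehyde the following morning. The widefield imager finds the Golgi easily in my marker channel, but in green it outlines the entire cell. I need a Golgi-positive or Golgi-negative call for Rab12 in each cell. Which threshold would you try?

Whole-cell outlines arise when fixative captures the abundant cytosolic Rab12 along with the membrane-bound protein. Your camera sums both, and a threshold cannot reliably recover a Golgi buried in that glow. Moving GFP to the other end leaves the same problem.

Reprogram the dispenser so that extraction comes before formaldehyde. Use chilled 20 mM HEPES, pH 7.2, with 110 mM potassium acetate and 2 mM magnesium acetate. After two washes, apply digitonin at 40 µg/mL in this buffer for 5 minutes with the plate on ice. Follow with one wash, 5 minutes in 5× buffer and a final 1× wash, then fix. Dispense slowly against the well walls.

Reports differ among laboratories, so pilot a few wells beside directly fixed and untransfected ones. Plain GFP should drain from the cytoplasm. Raise the digitonin dose or time if it stays, and lower them if cells lift or the Golgi deforms. Set your threshold afterward, remembering that a positive call now means extraction-resistant Rab12.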